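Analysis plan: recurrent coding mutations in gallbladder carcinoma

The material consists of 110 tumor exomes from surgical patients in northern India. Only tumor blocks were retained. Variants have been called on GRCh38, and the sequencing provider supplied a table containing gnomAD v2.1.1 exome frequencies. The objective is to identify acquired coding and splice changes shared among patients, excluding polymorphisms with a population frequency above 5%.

Annotation. The supplied frequencies will be replaced, because older releases can entirely lack very common alleles, which would then dominate a recurrence ranking. Normalized calls will receive current South Asian frequencies, with missing values recorded separately from zeros.

Exclusion. A frequency above 5% in any of gnomAD exomes, gnomAD genomes, ExAC, 1000 Genomes or an Indian panel will exclude a variant. Leading candidates will be screened against an additional regional resource.

Release effect. We anticipate tens of percent more exclusions from the exome upgrade. Because that expectation may not transfer to this ancestry, we will apply both releases to identical calls and report 100 × (new removed − old removed) / old removed, stratified by variant type and former status (missing or below cutoff).

Error checks. Exclusions supported only by gnomAD exomes will have their quality flags and allele numbers inspected. Removals will be reviewed for lost mutations, using identically processed ancestry-matched normals if obtainable. Candidates will be labeled possibly germline when most carriers show allele fractions of 40–60%. All will remain provisional without matched normals.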